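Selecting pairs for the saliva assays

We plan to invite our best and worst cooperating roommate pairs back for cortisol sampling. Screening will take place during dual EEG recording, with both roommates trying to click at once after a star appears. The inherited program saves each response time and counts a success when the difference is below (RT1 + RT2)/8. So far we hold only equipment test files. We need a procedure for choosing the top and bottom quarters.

Sorting by the inherited success count is the natural first move. Unfortunately, the top quarter could fill with roommates who merely click immediately, since independent fast reactions often coincide. Screen as follows.

1. Make haste costly. With RT in seconds after the star, set A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT from there upward. The nearly continuous join hides the transition.
2. Count successes by |RT1 − RT2| < (A1 + A2)/8. Only the margin is compressed, because shrinking both sides would remove the cost.
3. Warn roommates that speed makes matching harder, so they can adapt. Never share the equation or its breakpoint.
4. Give them 5 s to plan and 6 s to click, so deliberation is possible. Penalize anticipatory clicks made before the star and missed clicks.
5. Confirm in a pilot that coordinating beats racing, since this lightly tested approach has a mixed record elsewhere. Otherwise, narrow the fast margins further.
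6. Choose the quarters only after examining raw gaps, because long waits can also inflate scores.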